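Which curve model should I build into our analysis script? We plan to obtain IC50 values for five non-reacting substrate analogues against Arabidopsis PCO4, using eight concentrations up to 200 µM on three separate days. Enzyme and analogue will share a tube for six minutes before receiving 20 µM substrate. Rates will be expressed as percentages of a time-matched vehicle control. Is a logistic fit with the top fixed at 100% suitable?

That model assumes that the test compound only subtracts activity from an otherwise identical enzyme. Your protocol, though, lets a substrate-like molecule occupy the enzyme before any reaction is possible. Where prior occupancy has a lasting effect, changing the dose changes the condition of the enzyme as well as the amount of competition.

PCO4 preincubated with unreactive mimics can reach several hundred percent of control, probably because it keeps a more active conformation once substrate has taken the mimic's place. Your zero-dose tubes would get no such boost. An inhibitory analogue could thus give an inflated IC50 or even a rising curve, and freeing the top of the fit would not separate the two effects.

Collect the data for fitting by adding analogue and substrate simultaneously at every dose. Run the preincubated series as a distinct dataset, with vehicle and unrelated-peptide controls for each. Let the script choose a linear time window for every condition, because faster reactions exhaust substrate earlier, and do not clip values above 100%, since simultaneous addition does not always abolish enhancement. Fit the logistic only where the simultaneous series declines with dose well beyond control scatter. If it never falls to half the control rate, report that no IC50 was reached by 200 µM.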